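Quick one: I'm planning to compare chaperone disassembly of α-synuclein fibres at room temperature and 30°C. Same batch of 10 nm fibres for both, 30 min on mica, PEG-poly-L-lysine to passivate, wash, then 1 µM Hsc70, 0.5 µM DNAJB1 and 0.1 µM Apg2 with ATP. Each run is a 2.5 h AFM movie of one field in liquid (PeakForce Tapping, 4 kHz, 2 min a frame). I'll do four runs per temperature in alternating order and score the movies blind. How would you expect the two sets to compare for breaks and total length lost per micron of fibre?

Suppose we got the comparison wrong despite alternating runs and scoring blind. The step those precautions can't see is the imaging, since every scored fibre is scanned about 75 times. Could the tip be doing the damage? PeakForce at roughly 100 pN is gentle on adsorbed amyloid, and both sets receive the same scanning. To create a false difference, tip damage would have to rival chaperone activity and rise sharply over less than ten degrees, which is unlikely for such stable fibres. A final look at an unscanned field would show whether it had been similarly disassembled.

We might also lose activity in the warm runs through evaporation or ATP depletion. However, 1 µM Hsc70 turning over roughly once a minute uses only about 0.15 mM ATP, so the usual millimolar supply suffices, and a humidified cell limits drying. These proteins tolerate 30°C well.

That leaves the chaperone cycle, which speeds up with warming. We should expect more breaks and more length lost per micron of starting fibre at 30°C, perhaps around twofold as a rough estimate. Events will be patchy, with some fibres untouched, and breaks will be the noisier measure because they are relatively few.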